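When does a missing part go unnoticed? Cells depleted of the export protein SEC23A deliver modest amounts of cargo to their surface almost normally, probably because a related protein copes. The slowdown becomes clear in cells making a great deal. A loss can stay hidden until something else strains the system.

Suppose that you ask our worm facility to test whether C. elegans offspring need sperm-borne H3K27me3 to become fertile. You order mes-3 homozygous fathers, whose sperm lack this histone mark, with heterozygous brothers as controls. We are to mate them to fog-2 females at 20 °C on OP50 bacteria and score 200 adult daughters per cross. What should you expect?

This order removes one factor under otherwise easy conditions, which tends to understate its importance. The mark corresponds to SEC23A, and your mothers may correspond to the lightly loaded cells. You could well get fertile daughters and wrongly dismiss the mark. Unlike cargo load, however, the relevant strain won't vary across your plates. It must be bred in, and how it acts is unknown.

The sterility reportedly requires mothers that are both mes-3/+ and fem-2(ts). Comparative evidence is lacking, so we regard fog-2 as unvalidated. Please add a cross with both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts). We shift L4 larvae to 24 °C, use their feminized GFP-positive daughters as mothers, and mate and rear at 15 °C. Expect unmarked sperm to leave most offspring sterile there, even heterozygotes. If your original cross stays fertile, examine maternal genotype and temperature before crediting the offspring's own working mes-3 copy.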